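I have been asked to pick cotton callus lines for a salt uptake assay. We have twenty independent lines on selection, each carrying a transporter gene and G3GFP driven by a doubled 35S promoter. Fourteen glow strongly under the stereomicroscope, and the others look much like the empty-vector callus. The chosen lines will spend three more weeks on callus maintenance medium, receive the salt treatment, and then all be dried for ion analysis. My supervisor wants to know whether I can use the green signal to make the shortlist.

The main job is to image all twenty lines at one unsaturated exposure, subtract the empty-vector background, and keep the healthy lines that glow evenly.

I did pause over the reporter. G3GFP can be strong in cotton callus and turn pale as somatic embryos form, while sfGFP and Clover stay bright with the same vector and promoter. If we needed to follow these lines into plants, today's images could give me false confidence. I would then want one of those other greens, checked again after differentiation.

However, this material stays on maintenance medium until it is dried. It is callus when I select it and callus when we measure it, so it never goes through the transition associated with fading. Recloning or regenerating a reference line would cost months and would not change my choice.

I will shortlist from the fourteen bright lines as usual. I will confirm the transporter insert by PCR and its expression by RT-qPCR, since the glow reports only the marker, and then bulk up the lines for treatment.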